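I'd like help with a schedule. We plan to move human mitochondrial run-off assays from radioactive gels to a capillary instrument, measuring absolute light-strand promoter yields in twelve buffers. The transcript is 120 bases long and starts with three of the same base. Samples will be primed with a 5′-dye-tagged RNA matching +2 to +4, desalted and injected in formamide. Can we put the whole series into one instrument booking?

Before counting injections, consider what all of them depend on. Your entire signal enters through a three-base primer that straddles the edge of a repeat. That placement looks secure on paper, but with so few bases, pairing is an unreliable guide to what a polymerase will extend productively.

In your samples, only RNA grown from the tagged primer will make a run-off peak. If few primers get that far, yields will look low throughout, and the weaker buffers may fall below detection. You could spend the booking and come away blaming the instrument.

With a plain 5′ phosphate, the behavior at this promoter is known, though unexplained. The +2 to +4 trimer primes poorly, and the dinucleotide slips or ends up as a dead-end product. The right choice is the +1 to +3 trimer, even though its bases are all alike. I suspect that the ranking survives adding a dye, but a bulky tag on so small a primer could change it.

So make two bookings, with a short pilot first. Order the tagged +1 to +3 trimer, and use the 5′-radiophosphorylated version on a gel as your reference. The repeated nucleotide alone should give no ladder, the +4 nucleotide alone should add one base efficiently, and all four NTPs should give the 120-base product. Insist on that last test, since one added base can be a dead end. If the tagged +1 to +3 primer passes, use it for the twelve buffers.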